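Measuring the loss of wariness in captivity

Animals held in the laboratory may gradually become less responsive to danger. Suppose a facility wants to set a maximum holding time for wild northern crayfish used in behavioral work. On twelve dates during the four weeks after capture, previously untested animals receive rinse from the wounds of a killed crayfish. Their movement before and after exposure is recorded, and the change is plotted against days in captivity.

A curve built with a new donor on each date can suggest the wrong holding limit, because a weak donor looks like a loss of wariness. Daily killing is also unnecessary. The rinse remains effective for around a month frozen, even in a working solution of one donor per 10 L.

Prepare a common stock from three donors, including both sexes, which spares nine of twelve animals. Chill them for ten minutes and kill them by midline splitting. Cut across both claw palms and three abdominal joints, and wash each exposed face with 10 mL of water. Filter and combine the washings, then freeze daily portions at −20°C without delay. On each date, dilute a thawed portion tenfold and deliver 20 mL per 10 L of tank water within 3.5 hours. Score movement as (after − before)/before.

Experience with freezing differs among laboratories, and partial loss of potency remains possible. Run water controls on every date. If responses fade, try the stock on newly caught crayfish before blaming captivity.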